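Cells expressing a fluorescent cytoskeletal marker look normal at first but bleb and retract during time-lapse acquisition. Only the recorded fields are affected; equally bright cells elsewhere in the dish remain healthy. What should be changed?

Reduce the excitation light. Damage confined to recorded fields is almost certainly phototoxicity, and the healthy, equally bright cells elsewhere argue against marker toxicity or poor dish conditions.

Make these changes in order:

1. Cut the total dose about five- to tenfold. Start at a quarter of the current intensity, double the frame interval if the biology allows, and take only the z-planes you need. Lower intensity with a somewhat longer exposure, around 100 to 300 ms, is often gentler than a brief, bright one.
2. Eliminate light that isn't making an image. Check that the source is off between frames and during stage moves, ideally using hardware triggering. Find cells in transmitted light, use infrared focus locking instead of fluorescence autofocus, and close the field diaphragm to the recorded area.
3. Drop any UV or violet channel, including Hoechst, since these wavelengths are especially damaging.
4. Recover signal through detection. Use a high numerical aperture objective, well-matched filters and 2 × 2 binning, or open the confocal pinhole to 1.5 to 2 Airy units. Accept grainy images if they still support your measurement.
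5. Use imaging medium low in riboflavin, which generates reactive oxygen species under blue light. If you use HEPES, minimise it where CO2 buffering is available. Trolox at about 100 to 300 µM may help, but check that it doesn't alter the process you study.

To find a safe setting, record separate fields in one dish at the full, quarter and one-tenth dose for the whole intended duration. Include a field recorded only in transmitted light, and compare protrusion, migration or division. These often change before blebbing or bleaching appears, so work comfortably below the dose that first affects them, and check the cells again a few hours later.

If that leaves too little signal, move to a bright red marker such as an mScarlet fusion, or use spinning disk, light sheet or, for structures near the coverslip, TIRF.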